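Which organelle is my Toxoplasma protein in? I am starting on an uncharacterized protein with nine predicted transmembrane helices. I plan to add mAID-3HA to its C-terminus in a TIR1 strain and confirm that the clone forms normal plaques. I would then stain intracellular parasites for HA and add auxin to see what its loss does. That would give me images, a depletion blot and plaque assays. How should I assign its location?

A degron-tagged membrane protein can appear in the wrong place while the parasites grow normally. One putative Toxoplasma transporter marks the daughter inner membrane complex with a small tag, yet with mAID-3HA at the same terminus it gathers transiently near the nucleus, even without auxin. The evidence is qualitative, and neither the cause nor the frequency in other proteins is established, so test yours.

Make a separate knock-in with 2xTy or 3xTy. Image it beside the untreated degron clone, with a marker for your candidate organelle. Compare parasites at the same stage, since location can change with stage, and include a long exposure to catch faint pools.

Assess depletion separately. You need normal untreated growth and shape, efficient degradation, rescue by a degron-free copy and agreement with an independent knockdown.

If the images match, report the shared location, remembering that both proteins are tagged. If they differ, provisionally name the organelle from the Ty line, especially if it fits the phenotype, and keep the validated degron clone for depletion.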